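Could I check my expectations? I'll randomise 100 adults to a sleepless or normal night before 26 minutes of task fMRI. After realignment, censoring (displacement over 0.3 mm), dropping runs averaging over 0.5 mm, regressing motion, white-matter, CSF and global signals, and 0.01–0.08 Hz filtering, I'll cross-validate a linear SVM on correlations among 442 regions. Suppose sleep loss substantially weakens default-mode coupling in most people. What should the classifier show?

My first question is whether enough information survives the cleaning. Twenty-six minutes in a 0.07 Hz band gives roughly 220 independent samples, or perhaps 130 to 180 after censoring and regression. That puts sampling noise near 0.08 per correlation, against differences between people of perhaps 0.1 to 0.2. If substantial weakening means 0.1 to 0.2 across hundreds of default-mode edges, the SVM can pool a strong signal, even among about 97,000 features. Global signal regression will reshape that pattern, but shouldn't erase a network-specific change.

Next I wonder about motion, since sleepy people may move more and a classifier will use any residue. Suppose the deprived group loses 20% of its volumes and the rested group 10%. They would keep about 21 and 23 minutes, a difference in noise of only about 6%. For motion to dominate, its residue would have to rival the neural change after censoring, run exclusion and nuisance regression. I'd guess it shifts typical edges by a few hundredths, several times less. It could add a little accuracy, and comparison with a motion-only classifier and a motion-matched subset would help gauge how much.

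So I'd expect clearly above-chance classification of held-out participants, very roughly 75 to 90%, with overlap because people differ at baseline and some resist sleep loss. Default-mode connections should contribute prominently, and be weaker in the deprived group. I'd read that direction from group differences or activation patterns derived from the model, since raw SVM weights also serve to cancel noise.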